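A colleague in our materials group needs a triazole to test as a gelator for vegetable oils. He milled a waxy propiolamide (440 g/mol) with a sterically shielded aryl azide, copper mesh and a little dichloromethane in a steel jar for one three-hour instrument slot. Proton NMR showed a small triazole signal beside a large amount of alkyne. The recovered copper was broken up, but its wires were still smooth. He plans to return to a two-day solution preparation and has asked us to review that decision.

The decision is premature until he has tried sodium ascorbate and a full day's booking. It is natural to leave a reductant out when the catalyst starts as metal. With hindered reactants, however, adding it and milling for 6–8 h can turn a minor product into the major one. His smooth wires also hint that the copper was broken without being activated. Ascorbate may draw Cu(I) from the oxide layer and keep it reduced, although that explanation is unconfirmed. He should repeat the experiment as follows.

1. Establish that the azide is stable to heating and impact. Remove leftover sodium azide, because it gives explosive compounds with both copper and dichloromethane.
2. Clean the mesh in 1 M HCl, then water, then acetone. Dry it and snip it into 5 mm squares.
3. Put 11 mg of alkyne (0.025 mmol), 0.0375 mmol of azide, 5 mg of sodium ascorbate (one equivalent) and 88 mg of mesh into a 1.5 mL steel jar with five 3 mm balls. Prepare a twin without ascorbate.
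4. Total the solids in milligrams, including mesh, multiply by 0.23, and add that many microliters of dichloromethane.
5. Shake at 30 Hz, determining conversion against an internal NMR standard at 3, 6 and 8 h. Carry on for as long as it improves, and inspect the wires for etching as a rough sign of activation.
6. Recover the mixture in dichloromethane, wash it with 1 M HCl, water and brine, and purify it by chromatography.

These conditions have little evidence behind them, and a waxy solid may mill differently, which is why the twin jar matters. If the long run with ascorbate is also poor, returning to solution is reasonable. If it works, he should build up to gel-testing quantities gradually in a larger, shielded jar, repeating the time course as he goes.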